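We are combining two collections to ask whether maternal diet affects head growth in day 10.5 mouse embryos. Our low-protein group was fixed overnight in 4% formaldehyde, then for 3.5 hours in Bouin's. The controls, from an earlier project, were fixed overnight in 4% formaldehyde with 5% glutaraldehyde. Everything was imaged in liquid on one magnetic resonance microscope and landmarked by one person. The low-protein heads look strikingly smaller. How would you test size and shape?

Hold off on testing, because the fixatives alone could produce that difference. Expect Bouin's to reduce linear size by roughly a quarter, and your control mixture by only about a twentieth. A shared allowance of 15% would leave this false gap intact.

1. Estimate fresh centroid sizes separately. Divide the Bouin's values by 0.735 and the control values by 0.95, without taking cube roots. Show the raw values, factors and rounded estimates.
2. Verify both factors locally, since the evidence is sparse and varies among laboratories. Split new litters between the fixatives, count tail somites, and photograph each embryo submerged in one pose when fresh, fixed and imaged. Divide each step's mean centroid size by the fresh mean. Applying these ratios in three dimensions assumes similar shrinkage along all axes.
3. Compare corrected sizes, allowing for stage and litter, and treat the outcome as tentative because diet and fixative coincide completely.

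Rescaling cannot remove shape distortion. For a convincing shape comparison, collect both diet groups in the 5% glutaraldehyde mixture.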